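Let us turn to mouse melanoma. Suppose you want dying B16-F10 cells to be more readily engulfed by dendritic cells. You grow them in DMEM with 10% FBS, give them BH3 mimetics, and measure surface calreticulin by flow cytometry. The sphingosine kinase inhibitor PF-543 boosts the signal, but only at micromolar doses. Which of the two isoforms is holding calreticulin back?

You may be tempted to answer SphK2, since nanomolar PF-543 already inhibits SphK1. But serum supplies their product, sphingosine-1-phosphate (S1P), so cells can keep receiving it with SphK1 fully blocked. Ask the question in 5% delipidated FBS from the start, with ordinary FBS alongside. Rinse the cells, apply a submaximal stimulus, and divide the signal with 100 nM PF-543 by the signal without it. Enhancement in delipidated serum suggests that inhibiting SphK1 suffices there. This masking is unproven, so check in your mouse cells whether restoring albumin-bound S1P suppresses the enhancement.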